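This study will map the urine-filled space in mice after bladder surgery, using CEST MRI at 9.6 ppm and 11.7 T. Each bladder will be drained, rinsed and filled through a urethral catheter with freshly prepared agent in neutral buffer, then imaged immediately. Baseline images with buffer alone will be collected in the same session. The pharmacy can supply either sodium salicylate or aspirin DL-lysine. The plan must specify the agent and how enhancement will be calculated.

Use sodium salicylate, and measure enhancement by ordinary baseline subtraction. Salicylate already carries the exchangeable phenolic proton that produces the signal, so it will be detectable as soon as the bladder is filled.

The choice would need more thought if the agent had to reach its target through the circulation. After intravenous dosing, aspirin is rapidly hydrolyzed by blood and liver esterases, and it can enhance mouse kidneys more strongly than an equal molar dose of salicylate, apparently because it is delivered more effectively. In this protocol, the catheter places a known concentration directly in the space being imaged. There is no delivery step to improve, and the solution passes through neither blood nor liver. Aspirin would be largely unconverted during the scan, so a precursor arm is unnecessary.

For each voxel, we will calculate ST = 1 − Mz/M0, where Mz is the signal saturated at +9.6 ppm and M0 is the unsaturated signal. We will subtract the buffer-only value at matched filling volume, check field uniformity on a B0 map, and outline the enhancing region.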